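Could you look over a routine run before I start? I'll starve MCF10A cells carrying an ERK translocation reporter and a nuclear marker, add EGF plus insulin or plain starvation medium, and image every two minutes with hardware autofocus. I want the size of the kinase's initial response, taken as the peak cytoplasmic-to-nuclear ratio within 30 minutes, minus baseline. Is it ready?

Most people would ask about losing focus during the addition, but your autofocus covers that. I paused instead at scoring an indirect sensor so soon after a broad stimulus. That misleads when the stimulus also opens a second route to the same signal.

It happens with the FOXO1-based Akt reporter in exactly these cells and conditions. Its ratio rises transiently even under Akt inhibition, probably through other kinases, and becomes specific only after about an hour. That sensor needs a later window, validated with inhibitors.

Yours, however, is the ERK reporter, which is specific throughout the response in this setting. With no early contribution from elsewhere to wait out, the initial peak is the measurement you want, though you should read it as a lower bound if traces bunch at the reporter's ceiling. Record your baseline, stimulate, and compare the 30-minute peak scores with the medium-only wells, just as planned.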